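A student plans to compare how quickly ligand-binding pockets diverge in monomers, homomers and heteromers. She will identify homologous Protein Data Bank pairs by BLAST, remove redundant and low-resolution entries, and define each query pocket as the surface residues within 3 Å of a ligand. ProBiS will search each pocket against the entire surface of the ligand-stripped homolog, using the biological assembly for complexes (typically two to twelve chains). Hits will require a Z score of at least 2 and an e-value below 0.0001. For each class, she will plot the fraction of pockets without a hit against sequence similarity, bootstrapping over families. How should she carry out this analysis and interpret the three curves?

Could ProBiS miss more pockets in larger assemblies? It matches local surface patches, so extra chains leave a conserved patch available, and the strict thresholds limit chance hits. Using biological assemblies also keeps interface pockets intact. Size is therefore unlikely to distort the comparison appreciably.

She should bin pairs by sequence similarity, calculate each class's no-hit fraction per bin, and resample whole families for 95% intervals on the curves and their differences. All three curves should start low for near-identical pairs and rise as similarity falls. At matched similarity, a consistently higher curve means that class's pockets diverge faster relative to sequence, while differences whose intervals span zero establish no distinction.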